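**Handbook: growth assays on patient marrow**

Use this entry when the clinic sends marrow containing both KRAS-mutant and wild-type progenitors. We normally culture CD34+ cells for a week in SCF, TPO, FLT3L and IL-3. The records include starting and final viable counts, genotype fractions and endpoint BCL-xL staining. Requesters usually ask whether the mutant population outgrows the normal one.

1. Add cultures in SCF plus FLT3L with and without IL-3. In iPSC-derived progenitors, heterozygous KRAS(G13C) improves survival and cycling in that pair, but lowers yield with IL-3, so one cocktail can mislead.
2. Multiply viable counts by genotype fractions, then compare fold expansion between genotypes in each medium, because starting numbers differ.
3. Measure death directly, retaining dying cells, because BCL-xL describes only survivors.
4. Confirm the direction in independent samples. Reports from other labs vary, and primary marrow may show no reversal.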